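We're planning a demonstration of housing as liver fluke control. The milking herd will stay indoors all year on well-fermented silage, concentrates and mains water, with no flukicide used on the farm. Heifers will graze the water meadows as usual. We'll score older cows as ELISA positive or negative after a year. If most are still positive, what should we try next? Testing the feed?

You'd be judging whether new cases have stopped by counting all cases, old ones included. Where recovery is slow, that count stays high even under perfect prevention. Your cows come indoors carrying whatever they caught at grass, so you could declare housing a failure and hunt for a feed source that doesn't exist.

The familiar six-month fall in antibodies follows effective treatment. Left untreated, many cows infected as heifers apparently stay positive for years even without grazing, probably because a few flukes hang on.

Leave the feed for now. Record numerical antibody levels by age from the outset, with coproantigen tests or egg counts. Persistence should give modest levels that decline with age, and few eggs. Above all, identify cows that are still seronegative a month or two after coming in, and retest them at the year's end. Investigate indoor exposure if those convert.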